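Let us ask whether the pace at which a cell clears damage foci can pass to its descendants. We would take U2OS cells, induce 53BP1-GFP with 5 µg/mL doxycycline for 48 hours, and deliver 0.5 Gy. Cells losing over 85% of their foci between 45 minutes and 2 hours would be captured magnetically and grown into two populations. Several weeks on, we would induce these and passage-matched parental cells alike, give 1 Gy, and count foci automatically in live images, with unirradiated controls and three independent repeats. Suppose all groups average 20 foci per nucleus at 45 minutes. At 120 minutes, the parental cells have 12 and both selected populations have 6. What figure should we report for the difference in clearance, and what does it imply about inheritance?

I first get 8 of 20 foci cleared in parental cells, or 40%, against 14 of 20, or 70%, in the selected populations. What else differs between them? Selection could have favoured dim reporter expression, making foci drop below the detection threshold sooner. But induction is matched and the starting counts are identical, which makes a detection difference large enough to halve the later count unlikely. I can check brightness in the existing images.

Spontaneous foci also needn't cancel in a percentage. However, parental cells would need roughly nine background foci per nucleus, with none in the selected cells, to erase the gap, and the unirradiated controls would make that obvious. Any temporary effect of capture, or a chance cell-cycle phase at selection, should have faded over several weeks.

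I would report 70% versus 40% clearance between 45 and 120 minutes, a difference of 30 percentage points, or 1.75 times as much cleared, before background subtraction. Its persistence in both populations supports faster focus clearance being heritable through cell division. It does not distinguish genetic from epigenetic inheritance, or by itself show that the DNA breaks are rejoined faster.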